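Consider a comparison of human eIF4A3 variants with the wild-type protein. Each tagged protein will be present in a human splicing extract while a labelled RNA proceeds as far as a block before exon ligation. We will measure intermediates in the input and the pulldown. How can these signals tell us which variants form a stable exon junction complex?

In mild buffer, signal = background + deposited complex + site-independent association. Tag-only subtraction removes just the first term. For wild type, 1% Empigen BB throughout binding and washing removes the third, while deposited complex survives without crosslinking.

Therefore split each reaction between both buffers, include a 15-nucleotide first-exon control, and load whole pulldowns beside 12% inputs:

Recovery = (pulldown − tag-only background) ÷ input signal × 0.12.

If only the full-exon RNA survives Empigen, score stable deposition. If mild buffer alone recovers it above the control, suspect a fragile complex. If neither buffer distinguishes them, report no detectable deposition.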